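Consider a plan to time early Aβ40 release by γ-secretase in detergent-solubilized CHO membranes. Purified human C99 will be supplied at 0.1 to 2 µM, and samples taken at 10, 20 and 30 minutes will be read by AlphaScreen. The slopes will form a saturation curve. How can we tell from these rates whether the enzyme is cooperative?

Each rate comes from concentrations calculated as A = d × c, where d is the dilution factor and c is the blank-corrected reading against standards. If c faithfully measures product, A must be independent of d and reproducible between reactions.

Well below Km, a hyperbola reduces to v ≈ (Vmax/Km)[S], whereas positive cooperativity produces a lag. The verdict therefore rests heavily on A at low substrate.

That is where frozen C99 is reported to fail in at least one such system. Readings scatter, dilution is not proportional, and curves lag or step, especially after storage at −80°C exceeds a week. High saturating activity tests only the plateau, and synthetic standards test only the calibration.

It follows that a frozen stock needs a direct test of A. Run triplicates at 0.1 µM with inhibitor blanks, and read three twofold dilutions within the linear range against C99-matched standards. Reject the stock unless replicates agree and A is constant within their error.

Because a false lag would answer this question wrongly, start these time courses immediately after purifying C99.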